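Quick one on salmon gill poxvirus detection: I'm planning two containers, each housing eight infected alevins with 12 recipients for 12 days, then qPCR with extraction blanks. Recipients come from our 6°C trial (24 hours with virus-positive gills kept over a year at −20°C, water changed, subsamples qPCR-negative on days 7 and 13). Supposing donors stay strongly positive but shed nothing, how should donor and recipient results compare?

A misleading outcome here would be positive recipients, despite no shedding and clean extraction blanks. Working backwards, the blanks cannot see anything that happened before extraction, including the recipients' earlier exposure. An infection carried over from that trial would look like transmission.

For that to happen, virus would have to survive over a year at −20°C, establish infection, and then either miss the sampled fish or remain undetectable through day 13. Cold water slows replication, and subsamples cannot clear every individual. However, prolonged storage at that temperature can preserve DNA while infectivity falls, and two negative samplings give no sign of a growing infection. The likeliest reading is that the exposure failed. Residual inoculum that was already undetectable would not reappear by itself.

Blanks would also miss a mix-up or tissue transfer at collection. A strongly positive donor could contaminate a recipient through shared instruments, but keeping the groups identifiable and sampling recipients first with clean tools makes this a small risk.

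The eight donors in each container should therefore give low Ct values, while the 12 recipients should remain negative, as should the blanks. The recipients are best described as previously exposed and qPCR-negative on subsampling. Holding a few apart from the donors would help trace any unexpected positives, but their history does not change the prediction.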